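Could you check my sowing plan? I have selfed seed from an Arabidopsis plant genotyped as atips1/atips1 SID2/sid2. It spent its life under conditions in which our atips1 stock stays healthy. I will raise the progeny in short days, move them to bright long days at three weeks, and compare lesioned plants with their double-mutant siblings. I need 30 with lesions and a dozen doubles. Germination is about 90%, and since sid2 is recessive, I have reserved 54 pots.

Your family arises from gametes that each have an even chance of carrying sid2, so a quarter will be SID2/SID2, half heterozygous and a quarter sid2/sid2. The heterozygous half decides your yield. Although sid2 is normally recessive, one copy prevents lesions in atips1. Expect three clean plants per lesioned plant, or only about a dozen with lesions from your 54 seeds.

1. Check the heterozygotes first. Induce a few genotyped atips1/atips1 SID2/sid2 plants beside atips1 single mutants. The evidence for dominance rests on one allele combination, and it may not hold with your alleles or stronger induction.

2. Calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. With complete suppression, clean heterozygotes give 0.25, whereas fully lesioned heterozygotes give 0.75. Use 0.25 unless your check shows otherwise.

3. Choose N so that Np − 2√(Np(1−p)) is at least 30, which gives about 97.5% confidence. You need 120 plants on average and 165 for safety. Allowing for germination, sow about 185 seeds.

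4. Grow single-mutant controls with the family. Match light, day length and age at transfer, because atips1 plants induced later form fewer lesions.

5. Test your lesioned and clean counts against both 3:1 and 1:3. If the controls form lesions reliably, do not dismiss a clean majority as plants that escaped induction.

6. Genotype both groups at SID2. Lesioned plants should have two functional copies. Only a third of the clean plants should be double homozygotes, and the rest will be heterozygotes that produce some lesioned offspring. The larger sowing should contain about 40 true doubles, so choose your dozen from those confirmed by PCR.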